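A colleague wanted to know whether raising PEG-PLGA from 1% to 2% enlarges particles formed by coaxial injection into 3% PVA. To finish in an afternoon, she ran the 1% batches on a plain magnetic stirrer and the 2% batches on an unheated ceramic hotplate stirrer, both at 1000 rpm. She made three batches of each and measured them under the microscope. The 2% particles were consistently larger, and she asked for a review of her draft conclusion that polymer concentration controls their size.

The trend is physically reasonable, but this design cannot attribute it to polymer. Each concentration had its own stirrer, so no analysis of these six batches can separate the two influences. Switching models at an unchanged setting can move mean diameter by around a third, enough to create, exaggerate or mask a modest formulation effect.

Her consistent batches show only that each pairing of recipe and instrument is repeatable. Nor would it help to argue that the motors could hardly differ enough in speed, because a 1/rpm estimate does not capture everything that affects droplet breakup.

She should proceed as follows.

1. Amend the draft to give the sizes and say that concentration and stirrer both changed.
2. Fix the vessel, stir bar and needle, since hardware also influences size.
3. Make three independent 2% batches on the plain stirrer. This is the most valuable step, because it gives her a comparison on a single instrument.
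4. Size at least 200 particles per condition, inspect their shape, and calculate one mean per batch. The batches are the replicates.
5. If she wants to keep using both instruments, also make three 1% batches on the hotplate stirrer. Then fit log(mean diameter) = concentration + stirrer + interaction. With natural logs, exponentiating a difference gives a diameter ratio.
6. Check that the increase appears within each stirrer. If its magnitude differs between them, report two separate ratios.
7. Keep the 1% recipe as a reference, and repeat its three batches whenever equipment changes.

She should not assume that hotplate models always give larger particles, or subtract a standard allowance. Evidence on stirrer differences is sparse and their cause has not been established. Her added batches will show the direction and size of any difference at her own speed and viscosity.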